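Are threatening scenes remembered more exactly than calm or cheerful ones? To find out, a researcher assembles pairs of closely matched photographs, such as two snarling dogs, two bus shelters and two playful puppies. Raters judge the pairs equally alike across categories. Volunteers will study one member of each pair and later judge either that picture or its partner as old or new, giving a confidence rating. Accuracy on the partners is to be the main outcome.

Someone who calls the second bus shelter new may remember that the first had a different roof, or may recall no shelter at all. Neither matched similarity nor confidence ratings distinguish these cases, and only the first shows memory for detail.

The essential change is to let volunteers answer "similar," with fixed instructions reserving it for pictures that resemble a studied one. Alongside the repeats (targets) and partners (lures), include unrelated pictures (foils) in every category. Then calculate, per volunteer and category:

Lure discrimination = P(similar | lure) − P(similar | foil)

Recognition = P(old | target) − P(old | foil)

Make the first the primary outcome of a repeated-measures comparison. Report P(new | lure) − P(new | target) only for continuity with older work, since it can favor neutral scenes while the primary outcome favors emotional ones. Check arousal before attributing a difference to valence.

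Support for this approach comes from immediate tests in young adults, and an emotional advantage may be absent after very brief viewing. Pilot your own timing and inspect all response proportions. If targets often draw "similar," that key may be expressing doubt.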